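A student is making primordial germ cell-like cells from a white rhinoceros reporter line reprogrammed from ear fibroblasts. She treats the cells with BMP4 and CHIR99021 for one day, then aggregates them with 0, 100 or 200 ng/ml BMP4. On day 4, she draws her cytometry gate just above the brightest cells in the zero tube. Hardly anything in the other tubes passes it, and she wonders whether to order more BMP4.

Question 1. Why might her gate mislead her?

Answer. The zero tube may contain her best induction. After pretreatment with BMP4 and a WNT agonist, extra BMP4 suppresses germ cell formation in some lines.

Question 2. What should she do?

Answer. She should regate on undifferentiated and reporter-free cells, then compare percentages and positive cells per aggregate, treating zero as a contender. The effect is sparsely documented, so she should replicate every dose and confirm germline markers.

Question 3. If zero wins, is BMP unnecessary?

Answer. No. Specification depends on BMP, which those cells received before aggregation.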